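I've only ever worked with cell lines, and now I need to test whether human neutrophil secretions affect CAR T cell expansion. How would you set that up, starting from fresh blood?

I'd make neutrophil-conditioned medium, freeze it, and titrate it onto stimulated CAR T cells. Neutrophils activate easily, die within a day or two and don't survive freezing usefully, so start within two hours of the draw and practise the isolation first.

With ethics approval in place, take 20 to 30 ml of EDTA blood, expecting 1 to 2 million neutrophils per ml. Direct immunomagnetic negative selection is easiest for a beginner. Ficoll followed by dextran sedimentation and red cell lysis is cheaper, but activates them more. Work at room temperature in polypropylene with calcium-free, endotoxin-free buffer, spin at 300 g and never vortex. Aim for 95% purity (CD66b and CD16) and viability.

Culture at 2 million per ml in your T cell medium, without cytokines, alongside cell-free medium as the control. Harvest at both 24 and 72 hours, because early medium can boost proliferation, while arginase takes two to three days to deplete arginine and suppress it. That timing may differ with your medium and CAR T cells. Both harvests capture products of dying cells too, so record viability. For granule contents specifically, use 30 to 60 minutes with 100 nM fMLP, plus an fMLP-only control. Avoid PMA, which carries over and activates T cells. Spin out the cells, filter at 0.22 µm and freeze single-use aliquots at minus 80.

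Rest thawed CAR T cells overnight, label with CellTrace Violet and seed 50,000 per well in a 96-well plate with irradiated antigen-positive targets at 1:1. Plate-bound antigen is cleaner if you need to exclude effects on the targets. Add conditioned medium at 12.5, 25 and 50%, in triplicate, with matched control medium and unstimulated wells. Keep IL-2 low and constant, around 20 IU/ml, since plenty can mask suppression. So can the arginine in standard medium. To test for arginase, condition in 150 µM arginine with dialysed serum, with and without 1 mM nor-NOHA from the start, and include near-undiluted medium and an inhibitor-only control.

On day four or five, measure live CAR-positive cells with counting beads, using dye dilution to distinguish arrest from death. Pilot with three neutrophil donors against one CAR T batch, then add T cell donors. If nothing happens, try fresh neutrophils in transwells and direct coculture, because short-lived mediators such as peroxide won't survive the transfer.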